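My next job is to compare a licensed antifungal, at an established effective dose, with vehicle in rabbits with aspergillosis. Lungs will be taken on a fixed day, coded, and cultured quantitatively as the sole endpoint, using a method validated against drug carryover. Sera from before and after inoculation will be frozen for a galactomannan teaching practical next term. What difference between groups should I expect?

Residual drug could suppress growth on the plates, but the validated method covers that.

The unread baseline sera catch my eye, because some rabbits have high galactomannan before infection and keep it. When that index measures response, they resemble treatment failures, and must be identified before allocation to be replaced. To mislead me, though, the index would have to enter my comparison.

It doesn't, since colony counts alone decide this question. We may well enroll such a rabbit, but its serum reading won't change what I count from its lungs.

I expect lower counts in the treated group, with the size of the gap still to be measured. I'll randomize as usual, compare log counts per gram, and leave the sera frozen until the practical.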